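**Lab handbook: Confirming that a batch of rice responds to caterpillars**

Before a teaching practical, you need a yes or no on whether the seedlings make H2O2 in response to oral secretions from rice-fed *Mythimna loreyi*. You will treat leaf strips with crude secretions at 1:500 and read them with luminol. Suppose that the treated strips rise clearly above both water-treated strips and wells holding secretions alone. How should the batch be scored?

Score the batch as responsive, using the crude secretions as planned.

1. Look at the direction of the result. These secretions dim luminol light, so a flat trace would be inconclusive and would call for the dialyzed fraction. Your trace rises, and dimming cannot create a rise.
2. Note both controls in the record. Exceeding the water-treated strips rules out cutting and handling as the explanation, and exceeding secretions alone rules out light from the preparation itself.
3. Enter a yes and release the seedlings, because the question was only whether they respond.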